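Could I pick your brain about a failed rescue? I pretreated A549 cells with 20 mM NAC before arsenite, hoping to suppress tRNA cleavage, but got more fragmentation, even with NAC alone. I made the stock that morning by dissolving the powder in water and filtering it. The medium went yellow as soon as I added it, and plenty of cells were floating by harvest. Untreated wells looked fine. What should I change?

Neutralise the NAC stock. NAC dissolved in water is strongly acidic, and 20 mM can overwhelm the medium's buffering. The instant yellow colour and floating cells point to acid injury, with the extra fragments probably coming from dying cells.

- Make a fresh 500 mM stock, bringing it to pH 7.2 to 7.4 with NaOH before making up the volume and filtering. Expect to need roughly one equivalent of base.
- Add it to medium first, equilibrate in the incubator, and check the pH before it touches cells.
- Try 2, 5 and 10 mM for one to two hours before arsenite, as you may not need 20 mM.

Before repeating the rescue, compare untreated cells with neutralised NAC alone at each dose. Healthy cells with baseline fragmentation mean you can go ahead. If toxicity persists, lower the dose and include a sodium-matched NaCl control for osmolarity. A stained gel of your existing RNA is also informative, because smearing and degraded rRNA would support cell death over specific cleavage.

In the rescue itself, include untreated, NAC alone, arsenite alone and both together. Add an arm with NAC washed out before arsenite, since thiols can bind arsenite and may protect simply by reducing its availability. A phospho-eIF2α western will show whether you've blunted the whole stress response along with cleavage.

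Even neutralised NAC may not rescue, since arsenite may activate the RNases independently of oxidation. This varies between labs, so check in your A549 by running menadione alongside (start at 100 µM for two hours), whose halves 5 mM NAC should suppress. NAC also reacts directly with menadione, so confirm with a non-thiol antioxidant.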